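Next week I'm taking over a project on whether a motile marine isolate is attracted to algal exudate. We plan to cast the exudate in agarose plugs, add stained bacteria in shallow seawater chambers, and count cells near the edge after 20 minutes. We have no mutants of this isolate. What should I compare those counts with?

Killed cells would be most people's first choice. But non-swimming E. coli ∆fliC cells are missing beside agarose plugs in shallow chambers at 20 minutes. Although that isn't established for dead marine bacteria, a similar gap would inflate my enrichment.

I'll check killed and live cells at separate seawater-only plugs, viewing the full depth at loading and at 20 minutes, and won't mistake a killed-cell gap for repulsion. My starting baseline will be swimmers: I'll divide live counts beside exudate by live counts at the same distance from a seawater-only plug.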